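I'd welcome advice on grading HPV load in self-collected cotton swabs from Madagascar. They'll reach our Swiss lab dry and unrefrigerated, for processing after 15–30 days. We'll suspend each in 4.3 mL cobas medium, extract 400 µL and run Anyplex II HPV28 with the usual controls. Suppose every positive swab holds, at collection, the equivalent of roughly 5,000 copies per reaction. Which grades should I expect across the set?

Anyplex grades are broad bins, set by whether a type's melting peak appears after 30, 40 or 50 cycles. Roughly, +++ means above 100,000 copies per reaction, ++ means 100 to 100,000, and + means below 100. Your 5,000 copies sit about 20-fold below the upper boundary and 50-fold above the lower one.

The obvious worry is that DNA decays during the wait, pushing later swabs into a lower grade. A 50-fold loss is between five and six halvings, so it would require amplifiable target to halve about every five days to matter by day 30, or every three days to matter by day 15. Drying largely stops nucleases and microbial growth, and short PCR targets survive considerable fragmentation. As a rough estimate, I'd allow anything from little loss to a few-fold loss over a month. Even a tenfold loss leaves 500 copies, still ++. A swab sealed wet and kept hot could do worse, so dry packing matters, but that should be the exception.

Cotton also holds back some material. You extract only about 9% of the suspension, but your figure is already per reaction, so that dilution shouldn't be counted again. If release were only half complete and storage cost a further threefold, you would still have about 800 copies. The two together would need to remove about 98% of the target to change the grade.

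Expect essentially all the positive swabs to read ++, with no meaningful drift in grade between days 15 and 30. An occasional + could come from a damp or poorly eluted swab, or a minor type in a mixed infection, and +++ is not expected. Uniform grades wouldn't prove that no DNA was lost, because a several-fold decline fits inside the same bin.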